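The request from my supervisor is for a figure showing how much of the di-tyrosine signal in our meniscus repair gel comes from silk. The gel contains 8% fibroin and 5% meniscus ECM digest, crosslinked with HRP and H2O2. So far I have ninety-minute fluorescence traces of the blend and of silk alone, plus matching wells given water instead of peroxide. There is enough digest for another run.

I cannot promise a clean split, but I can show whether the blend behaves like the sum of its parts. What I lack is 5% ECM reacting alone. HRP plus peroxide can lower its background for approximately ten minutes, increasingly so as peroxide rises. Water controls and starting readings both miss that.

The rerun will have silk, blend and ECM under identical dosing, with enzyme-free ECM for drift. Readings will bracket peroxide addition and continue at least every five minutes.

I will zero silk and blend at the start, after addition if dilution matters. ECM gets zeroed where its averaged trace stops falling, and I will keep only the subsequent gain, noting the drop separately. This timing is thinly documented, so I must measure it. With no dip, the starting zero stands.

The figure will show the measured blend beside silk gain plus ECM gain. Any surplus could reflect either a smaller dip or silk–ECM crosslinks. I will withhold any conclusion that changes when the drop is added to the blend's plateau.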